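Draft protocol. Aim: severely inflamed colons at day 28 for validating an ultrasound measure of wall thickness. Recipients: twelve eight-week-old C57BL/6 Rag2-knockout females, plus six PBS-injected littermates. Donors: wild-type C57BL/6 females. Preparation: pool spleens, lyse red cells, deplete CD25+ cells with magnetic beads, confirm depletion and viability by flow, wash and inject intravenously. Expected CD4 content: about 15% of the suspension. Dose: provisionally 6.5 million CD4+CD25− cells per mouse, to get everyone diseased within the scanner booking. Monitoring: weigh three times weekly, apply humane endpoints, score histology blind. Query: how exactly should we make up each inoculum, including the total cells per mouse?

At 15% CD4 content, delivering 6.5 million target cells means injecting about 43 million cells per mouse, or 520 million for twelve. That is a dense intravenous suspension, but its composition matters more. Removing CD25+ cells leaves roughly 37 million non-CD4 cells per dose, mostly B cells with several million CD8 cells, so this differs considerably from the usual colitis inoculum.

Transfer colitis depends on a small naive population expanding in an empty host with little regulation. Some Foxp3+ regulatory cells express little or no CD25 and escape both the beads and a CD25 flow check. If they make up just 2% of the CD4 cells, each mouse receives 130,000, a potentially protective population once it expands on IL-2 from its neighbours. Memory cells and the other lymphocytes would also compete with or restrain the naive cells.

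Could the large dose win anyway? Thirteen times the usual half million saves fewer than four divisions, only a few days of rapid proliferation, while filling the host sooner and weakening the drive to expand. Mild or delayed colitis is therefore a real risk, although its size is uncertain. Sex-matched, syngeneic donors make rejection an unlikely problem.

The better inoculum is about 500,000 total cells per mouse, essentially all CD4+CD25−CD45RB-high. Enrich the pooled spleens for CD4 cells by negative selection, then sort live CD25-negative CD4 cells from the brightest 40% or so for CD45RB, aiming for at least 98% purity. About ten donors should suffice. Wash and resuspend 7.5 million viable cells in 3 mL of cold sterile PBS, giving fifteen doses, and inject 200 µL each. Controls receive 200 µL of PBS.

Even this preparation usually needs five to eight weeks to produce severe disease, so day 28 is unreliable. Transfer about six weeks before scanning, moving the booking if necessary and retaining the planned humane endpoints.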